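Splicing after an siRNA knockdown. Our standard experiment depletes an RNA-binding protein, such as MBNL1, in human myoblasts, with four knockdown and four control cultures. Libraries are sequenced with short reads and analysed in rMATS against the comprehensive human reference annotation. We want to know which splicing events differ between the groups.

Most people simply tighten the P cutoff. However, rMATS builds events from annotated isoforms, including unexpressed ones, adding both real calls and nonexistent structures that can survive strict cutoffs.

1. Rerun the same alignments with only isoforms supported in either group, to expose annotation-dependent calls.
2. Verify both paths separately, because significance cannot establish existence. Use long reads, or require split reads at every defining junction, pooling groups.
3. Keep supported extra calls, since they can be real. Confirm important ones by RT-PCR, because this filter is unvalidated.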